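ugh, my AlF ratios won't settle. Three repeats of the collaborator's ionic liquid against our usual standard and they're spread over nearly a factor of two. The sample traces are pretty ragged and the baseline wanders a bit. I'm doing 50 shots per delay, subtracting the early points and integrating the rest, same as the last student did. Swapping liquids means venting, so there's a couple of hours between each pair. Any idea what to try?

My first suspect is the baseline subtraction, because integrating a long tail turns a small offset into a big error on a weak signal. Reanalyse your existing traces with one fixed window around the peak and a baseline fitted on both sides. If the ratios tighten, that's your main problem.

For the next run:

- Check the anion. Triflate gives roughly a tenth of the bistriflimide signal, so inherited settings may not do. For a weak producer, raise the fluence equally for both liquids and average much longer.
- Start with about 200 shots per delay over several quick sweeps, alternating ablation on and off to track the background.
- Run three scans without venting. Scatter here means noise or plume instability, so keep the target moving and log pulse energies.
- If those agree, run standard, sample, standard with equal pumpdown times, and divide by the interpolated standard.

If the standards still disagree badly, check the liquid surface position after reloading and normalise to the incident Al signal.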